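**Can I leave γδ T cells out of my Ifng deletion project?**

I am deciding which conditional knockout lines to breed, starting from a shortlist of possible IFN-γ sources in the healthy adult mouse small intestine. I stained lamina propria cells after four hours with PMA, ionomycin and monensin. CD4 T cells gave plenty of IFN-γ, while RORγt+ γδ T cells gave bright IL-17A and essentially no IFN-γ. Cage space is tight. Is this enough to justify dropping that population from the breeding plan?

**Best answer**

Keep them for now. That stimulation leaves these cells nearly IFN-γ negative even when they can make it, and bright IL-17A only confirms activation. They need IL-23 priming first.

Put fresh cells in complete medium at 37°C with mouse IL-23 (40 ng/mL) and no transport inhibitor. At 3 hours, add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL). Harvest 3.5 hours later into cold PBS and stain as before. Run unprimed and monensin-only wells alongside.

Your number is 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, minus the monensin-only percentage.

Swapping in IL-12 could still push them too far down your shortlist, because it brings out fewer of the double producers. The data behind that difference are sparse, so add a matched well with IL-12 at 20 ng/mL to see it for yourself.

If IFN-γ stays absent, verify IL-23 activity and Tbet expression before crossing them off. If it appears, they remain candidates, although inducible capacity does not prove secretion in the animal.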